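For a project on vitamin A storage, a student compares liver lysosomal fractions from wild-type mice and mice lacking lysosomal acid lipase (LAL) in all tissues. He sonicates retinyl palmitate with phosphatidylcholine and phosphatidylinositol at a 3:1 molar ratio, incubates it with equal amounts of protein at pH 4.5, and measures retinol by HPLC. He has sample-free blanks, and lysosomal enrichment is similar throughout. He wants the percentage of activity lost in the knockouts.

**1. What would a hasty verdict get wrong?** It would reject these measurements for understating the loss. That danger arises with phosphatidylcholine alone, which supports LAL so poorly that other acid lipases can make knockouts appear normal.

**2. Does that apply here?** It does not, because his phosphatidylinositol supplies the negative charge that LAL needs.

**3. How should he proceed?** He should subtract blanks, express retinol release per milligram per hour, and calculate 100 × (1 − knockout mean/wild-type mean). He can report that loss with a confidence interval, treating each mouse as one replicate.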